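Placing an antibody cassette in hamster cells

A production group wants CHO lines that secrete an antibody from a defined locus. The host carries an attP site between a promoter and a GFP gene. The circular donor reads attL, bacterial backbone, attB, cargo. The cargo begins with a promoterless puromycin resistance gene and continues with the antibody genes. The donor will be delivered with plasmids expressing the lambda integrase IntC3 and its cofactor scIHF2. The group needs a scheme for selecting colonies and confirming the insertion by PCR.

Base the scheme on insertion through attL. Although attB is the natural partner of attP, IntC3 tends to choose attL when a donor offers both, and it inserts the entire plasmid without first removing the backbone. A screen confined to attB junctions can therefore reject every targeted clone.

1. Open the donor circle at attL, align it with the genomic attP, and read all the way around. The exchange is POP′ × BOP′ → POP′ + BOP′, so no attR forms. The locus reads flank, pad promoter, attP, backbone, unused attB, cargo, attL, GFP, flank.

2. Review the selection. The backbone separates the puromycin gene from the pad promoter, so add a marker with its own promoter. Neither survival nor loss of GFP identifies the route.

3. Draw the competing products. Whole-plasmid entry through attB gives promoter, attR, cargo, attL, backbone, attL, GFP. Entry of a backbone-free circle gives promoter, attR, cargo, attL, GFP.

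4. Test for all three together. For the attL product, amplify from promoter to backbone and from the cargo's far end to GFP. Add promoter-to-cargo and backbone-to-GFP reactions for the alternatives. Score both ends, because the cargo-to-GFP junction also occurs in the backbone-free product.

5. Subclone positives, sequence both junctions, and confirm the internal order by PCR. Check copy number with a Southern fragment that extends into the genomic flank.

6. If the production line must lack backbone, build in sites for Cre or Flp excision and verify that step separately. If entry through attB is essential, leave attL out of the donor.

The preference is unexplained and rests on limited evidence from human cells, so check it in CHO. If all n independent clones share a route, the one-sided 95% lower bound on its frequency among recovered clones is 0.05^(1/n).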